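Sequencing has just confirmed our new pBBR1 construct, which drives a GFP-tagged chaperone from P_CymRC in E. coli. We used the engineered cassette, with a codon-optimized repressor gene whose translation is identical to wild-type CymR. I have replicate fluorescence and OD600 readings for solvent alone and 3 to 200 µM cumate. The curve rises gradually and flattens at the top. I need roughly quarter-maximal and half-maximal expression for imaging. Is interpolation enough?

Interpolation is enough. The reason to reconsider a P_CymRC plasmid would be its usual partner, CymR^AM, whose S110G and A171V substitutions increase uninduced output and narrow the useful dose range on pBBR1. Your repressor translates to the wild-type protein, so it has serine at 110 and alanine at 171. Codon optimization does not alter those residues. You can use the construct as it stands.

Subtract the medium blank from each fluorescence reading and divide by the similarly corrected OD600. Call the solvent-only mean B and the plateau mean M. Your targets within the inducible range are B + 0.25(M − B) and B + 0.5(M − B). Plot expression against the logarithm of the nonzero cumate concentrations, and read off the doses that reach those values.

Grow fresh cultures at both doses, keeping the medium, starting density and induction time the same as in the calibration. If they land near the targets, proceed to imaging, with a solvent-only sample alongside them.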